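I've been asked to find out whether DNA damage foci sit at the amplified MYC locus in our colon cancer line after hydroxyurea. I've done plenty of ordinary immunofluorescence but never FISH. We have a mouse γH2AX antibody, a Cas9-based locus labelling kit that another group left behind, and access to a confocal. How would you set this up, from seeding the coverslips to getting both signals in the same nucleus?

I'd immunostain first, then label MYC. Check that the kit suits fixed cells and includes MYC guides and dead or nickase Cas9, avoiding heat denaturation. Such kits often use methanol/acetic acid, which extracts histones, whereas completed staining can survive it. This varies between labs, so first compare γH2AX counts in methanol-only and fully processed cells.

Seed on #1.5 coverslips to reach 60% confluence. Give 2 mM hydroxyurea for 2 and 24 hours, keeping untreated controls. Fix in methanol for 5 minutes at −20°C. Stain γH2AX as usual, including the secondary (Alexa Fluor 488 or 555, avoiding the kit's colour). If the kit uses acid, refix in fresh 1:1 methanol/acetic acid for 20 minutes at −20°C and wash three times in PBS. Skip formaldehyde, which probably hinders Cas9. Apply the Cas9/guide complexes, typically for 30 to 60 minutes at 37°C, finish the kit's steps and add DAPI.

Collect sequential stacks at 63x with 0.3 µm steps. Acid can lower contrast and measured overlap, so set thresholds on fully processed samples. Include a nontargeting guide and compare overlap against randomised positions, since hydroxyurea causes widespread γH2AX.

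Nonrepetitive targets need many guides, so if MYC is faint, immunostain, postfix in 4% formaldehyde for 10 minutes and use a commercial MYC FISH probe.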